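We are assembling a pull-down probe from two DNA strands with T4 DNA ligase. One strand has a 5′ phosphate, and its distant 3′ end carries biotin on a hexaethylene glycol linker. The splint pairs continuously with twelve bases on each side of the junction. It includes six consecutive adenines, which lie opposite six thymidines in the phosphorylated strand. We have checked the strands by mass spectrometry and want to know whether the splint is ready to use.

Ligation requires the two ends to meet. When a flexible tether bridges unpaired splint bases, those bases must fit its reach or loop out. Hexaethylene glycol typically spans 19 Å, so two bases fit best, while six stacked adenines span about 29 Å and ligate far worse than flexible thymidines.

Here, however, the adenines are paired, and the linker only holds biotin at the distant end. Continuous pairing already puts the ends together, making this an ordinary nick. Keep the splint, anneal, ligate in standard buffer, and confirm the product on a gel.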